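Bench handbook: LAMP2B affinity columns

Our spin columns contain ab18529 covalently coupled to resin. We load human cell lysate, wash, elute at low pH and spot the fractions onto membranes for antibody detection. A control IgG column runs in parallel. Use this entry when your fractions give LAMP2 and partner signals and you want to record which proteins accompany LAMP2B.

Fractions contain partners of everything retained, and ab18529 also captures substantial LAMP2A, which associates with CD63 and Alix.

1. Blot fractions with anti-LAMP2A ab18528, because IgG and pan-LAMP2 controls miss mixed capture. Check every lot, since the evidence is qualitative and from one cell line.
2. If LAMP2A appears, rerun with exon 9A knockout lysate to eliminate its contribution. Verify that LAMP2B and the partner remain in the load.
3. Record LAMP2B partners only if they persist without LAMP2A and vanish without LAMP2B, because weak signals may otherwise belong to LAMP2A.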